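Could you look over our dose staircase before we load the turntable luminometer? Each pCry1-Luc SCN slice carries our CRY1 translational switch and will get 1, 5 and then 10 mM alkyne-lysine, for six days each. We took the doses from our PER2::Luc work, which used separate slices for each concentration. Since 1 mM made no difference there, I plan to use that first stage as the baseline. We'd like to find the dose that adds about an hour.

Give the staircase a true untreated baseline, because 1 mM may already deliver most of your hour. Subtracting that stage would shrink every later effect. Your earlier mice make a fusion of PER2, which CRY1 binds, and seem to respond less than pCry1-Luc mice with unmodified PER2.

Here is what I would do.

1. Pencil in your former lengthening plus 0.7–1 h at every stage. The upper stages could reach about double what you remember.

2. Take a few slices of each line through the staircase using the same virus stock, alongside vehicle-only slices. My estimate rests on sparse evidence, and the fusion may not be the whole explanation.

3. Size the main run for just 0.6 h at 1 mM. Use 19 × (SD/0.6)² + 1 slices per group for two vehicle comparisons at 80% power.

4. Load a quarter extra, since rhythms may fade at 10 mM, and report those lost.

5. Confirm that slowing holds throughout each stage and shows in calcium from the same slices, then finish with a washout to check recovery.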